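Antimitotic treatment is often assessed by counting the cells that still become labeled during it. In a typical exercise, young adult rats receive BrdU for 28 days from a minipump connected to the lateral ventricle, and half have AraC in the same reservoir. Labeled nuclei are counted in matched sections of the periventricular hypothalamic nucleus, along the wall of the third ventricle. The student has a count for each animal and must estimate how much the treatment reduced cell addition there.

Counts of this kind reflect drug exposure at the site where progenitors divide. BrdU and AraC carried in cerebrospinal fluid act mainly near the ventricles. For a lateral structure such as the medial amygdala, limited qualitative evidence suggests that neither arrives in useful amounts, and the investigator needs systemic BrdU and an independent check on the inhibitor.

Here the counted tissue lines the third ventricle, which receives fluid from the infused lateral ventricle. The shared pump is appropriate, and the existing counts can be analyzed in the ordinary way.

Average the counts within each group, treating the animal as the experimental unit. Divide the AraC mean by the vehicle mean and subtract the result from one. A treated mean half as large as the control mean, for instance, corresponds to 50% knockdown. Report the estimate with a confidence interval.

The result describes reduced cell addition in this nucleus. Other periventricular regions are exposed at the same time, so any accompanying change in physiology could not be attributed to this nucleus alone.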